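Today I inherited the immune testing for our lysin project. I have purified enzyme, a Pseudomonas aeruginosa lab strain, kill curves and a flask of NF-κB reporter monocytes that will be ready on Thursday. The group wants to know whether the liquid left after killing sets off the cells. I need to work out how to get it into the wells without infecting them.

My reflex is to filter it, but that could wipe out a real response if the lysin holds the stimulants in aggregates. I'll therefore make unfiltered liquid my test sample and rely on complete killing. To verify that, I'll neutralize the enzyme in a 100 µL aliquot, plate it, and insist on no colonies after at least a night at 37°C. Support for the aggregate idea is thin, and our enzyme may differ, so I'll run a 0.22 µm filtrate beside it. If that reads lower, I'll report the unfiltered value.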